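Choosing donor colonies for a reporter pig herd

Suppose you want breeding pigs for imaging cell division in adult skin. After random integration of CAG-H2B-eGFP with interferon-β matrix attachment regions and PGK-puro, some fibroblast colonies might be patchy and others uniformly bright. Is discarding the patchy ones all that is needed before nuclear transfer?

Even uniform colonies can yield piglets that develop disabling ataxia, tremor and lameness at three to five months. The construct is responsible, perhaps through excess H2B-eGFP, and screening for even fluorescence won't reveal the danger.

To fix this, remake the donors with IRES-H2B-eGFP alone, inserted into the 3′ untranslated region of one ACTB allele. Verify both junctions and the remaining wild-type allele by PCR. Accept cultures about half as bright, since they still support chromosome imaging and give fertile pigs without this disorder. Enlarge the herd only once the founders have matured in good health.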